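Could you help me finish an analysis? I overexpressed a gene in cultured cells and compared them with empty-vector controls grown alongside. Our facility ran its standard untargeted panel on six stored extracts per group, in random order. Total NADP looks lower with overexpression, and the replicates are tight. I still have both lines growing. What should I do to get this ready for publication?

Keep those lines going, because the direction needs confirming in new extracts. General-purpose handling lets NADP+ and NADPH degrade and interconvert. If your gene changes the extract, for instance by depleting glutathione, the groups may suffer different losses or ion suppression. Tight, randomized replicates could then point the wrong way. Evidence on how commonly this happens is thin, but this plan will test your result.

1. Review the panel for NADP precursors, pentose phosphate intermediates and products of NADP-dependent enzymes. Take contradictions seriously, and continue even if everything fits.

2. Plate about five new replicates of each line, with extra wells for protein and spikes. Your stored extracts cannot reveal what they have already lost.

3. Take the greatest care over extraction. Aspirate and immediately add cold acetonitrile:methanol:water (40:40:20) with 0.1 M formic acid. Leave on ice for about three minutes, then neutralize with roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Use a timer, since the acid that halts enzymes also gradually destroys NADPH. Spin cold.

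4. Run targeted LC-MS the same day, with a freshly prepared curve for each form. Include isotope-labeled standards at extraction if available.

5. Test both lines with solvent spiked with NADP+ alone or NADPH alone. Recovery is the spiked result minus the unspiked result, divided by the amount added. Watch for the other form appearing, and claim only an effect well above any recovery difference between lines.

6. Add the moles of both forms and divide by protein. Show individual totals, each form, and the fold change with its confidence interval. Should this contradict the panel, publish the validated value and mention the disagreement.

7. Support a disputed result by seeing whether knockdown has the opposite effect. If the pentose phosphate pathway seems involved, feed [1,2-13C]glucose overnight and calculate lactate M+1/M+2 after natural abundance correction. This estimates oxidative pathway flux relative to glycolysis, which speaks to NADPH production but not pool size.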